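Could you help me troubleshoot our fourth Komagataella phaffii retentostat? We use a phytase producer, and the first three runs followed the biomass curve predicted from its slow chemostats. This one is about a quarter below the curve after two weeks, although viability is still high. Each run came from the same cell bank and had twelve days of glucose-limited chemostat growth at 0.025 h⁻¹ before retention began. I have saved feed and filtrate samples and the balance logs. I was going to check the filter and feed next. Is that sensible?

Yes, start there. Low biomass can reflect a prolonged slow chemostat, which can raise the later maintenance demand even when steady state looked normal. That would be a candidate if this culture had waited longer for its switch. All four had twelve days, or about seven volume changes, so duration does not explain the difference.

First, check for escaping cells. Spin down fresh and saved filtrate, inspect any pellet under the microscope, and plate a fresh sample. Even a modest continuous leak matters when growth is so slow.

Second, assay glucose in the saved feed and calculate the actual flow from the balance logs. Verify the working volume too. With negligible death and production, the viable biomass plateau equals perfusion rate times feed glucose concentration divided by maintenance, so underfeeding lowers it proportionally.

Third, check sample withdrawals and dry weight blanks against the earlier runs.

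Finally, refit maintenance using the measured supply, any cell losses, viability and phytase production. If the corrected estimate agrees with the others, the fault accounts for your shortfall.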